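# Same-age caged honeybees split into nurse-like and forager-like states with different brain expression

Animals of the same age, reared alike, need not be in the same physiological state. By day 8 of adult life, caged honeybee workers split into nurse-like and forager-like groups, even in a dark incubator. Their cuticular hydrocarbons, the waxy compounds on the body surface, match those of hive nurses or foragers, with some intermediates. On average, forager-like bees have lighter bodies and guts and more degenerated hypopharyngeal glands, the head glands that make brood food.

In the brain, roughly ten times as many genes differ in expression between these states as between gut microbiota treatments. The likely reason is that bees mature at different rates, although feeding, hive or cage differences may account for some of those genes. The forager-like share varies among cages more than chance predicts. Matching age therefore does not guarantee comparable groups. If one treatment happens to include more forager-like bees, the imbalance could hide or mimic a treatment effect.

To check your setup, sample bees randomly from several cages at your usual age, and cluster their hydrocarbon profiles alongside those of nurses and returning pollen foragers from the source hives. If the caged bees divide between the two reference groups, your samples mix states.

A workable way to profile a bee is to soak its gutted thorax and abdomen in hexane for ten minutes, concentrate the extract to about 100 µL, and run gas chromatography–mass spectrometry. Cluster relative peak areas using Euclidean distances and Ward's criterion, and support the labels with weights and blind gland scores.

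If states are mixed, the first thing to try is classifying bees before choosing brains to sequence, then balancing states across treatments. Start small, because the benefit isn't established, and balancing costs extra bees and removes part of the real effect if your treatment itself changes state. Microbiota colonization does not detectably change the forager-like share, but it does bring forward the first trip to a laboratory foraging arena.

The split is known in laboratory bees aged 8–15 days, in groups of about 20–100. Its importance relative to treatments other than microbiota isn't established. Gut gene expression barely differs by state, so age matching with replicated cages is reasonable there. For brain expression, weight or surface chemistry, assume your cages hold both states. Sample randomly across many cages, record weights and gland scores, and keep each brain and its carcass at −80°C so you can classify the bee before sequencing.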